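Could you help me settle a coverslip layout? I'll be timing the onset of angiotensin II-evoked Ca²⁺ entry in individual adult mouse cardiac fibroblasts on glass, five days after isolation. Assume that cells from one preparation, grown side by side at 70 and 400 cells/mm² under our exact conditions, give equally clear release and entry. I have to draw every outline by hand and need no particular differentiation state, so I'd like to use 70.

Use 70 cells/mm². Thin seeding is normally a concern for these cells because, after growing sparsely on glass, they give weaker angiotensin II-evoked release on day 5 and no measurable entry. On your premise, however, both densities already show entry under the very conditions you will use, and that settles the question. The remaining reason to prefer one would be a need for a particular α-smooth muscle actin phenotype, which you don't have. Seed as you intended, outline the separated cells, and time each rise from the moment Ca²⁺ returns to the bath.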